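An enzymologist would naturally assume that product made after inhibitor washout shows how much enzyme has recovered. For ACAT, which esterifies cholesterol, intact cells give too high an answer. Cholesterol collects beside the idle enzyme and feeds a surge once the inhibitor leaves.

Yeast workers can be caught reading fluorescence as promoter activity. Mating pheromone can increase reporter protein even from promoters it doesn't regulate, and nobody knows how. They need always-on promoters, treated identically, to see how much brightening is general.

What I take from both is that a treatment can move a quantity the assay assumes is constant.

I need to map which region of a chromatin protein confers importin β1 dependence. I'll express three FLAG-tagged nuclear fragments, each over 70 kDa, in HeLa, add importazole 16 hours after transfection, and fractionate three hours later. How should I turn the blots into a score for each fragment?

My assumed constant is the amount of fragment, and any drug effect on it will leak into the score. It corresponds to the cholesterol supply or the general reporter level. Those rise, whereas importazole can lower transiently expressed protein within three hours, possibly by hindering plasmid expression. Both bands could fade, and I might assign dependence to every fragment.

I can't fix the supply as one would in an enzyme assay, so I'll borrow the yeast approach and run a non-nuclear FLAG protein from the same promoter. After normalising nuclei to lamin and cytosol to GAPDH, I'll divide the proportion of nuclear signal retained by the proportion of cytosolic signal retained. A fragment qualifies if this stays below one over three experiments, without comparable nuclear loss in the control. The decline isn't seen in every lab and may differ between proteins, so every construct, control included, gets drug and vehicle whole-lysate lanes.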